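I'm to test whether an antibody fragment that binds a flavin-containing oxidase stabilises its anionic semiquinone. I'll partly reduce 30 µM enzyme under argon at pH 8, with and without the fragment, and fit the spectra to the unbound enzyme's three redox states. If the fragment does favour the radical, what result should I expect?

I'd be carrying a calibration across conditions untested. If it changes, the fit will report the change as a difference in amount. Geneticists get false hits in a comparable way by assuming that a strain's log depletion per generation is the same in short and long screens.

For me, weaker absorbance in the complex would shrink the apparent gain, or even reverse it. So I can't count on a rise. With an electron transfer flavoprotein, a partner can increase semiquinone yet lessen its absorbance, though the size and direction here are unknown.

I'll add fragment to preformed semiquinone and compare with the dilution-corrected sum of the separate spectra, checking by electron paramagnetic resonance that the radical survives. Calibrated spin counts on matched frozen samples, with and without fragment, should then show whether there really is more.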